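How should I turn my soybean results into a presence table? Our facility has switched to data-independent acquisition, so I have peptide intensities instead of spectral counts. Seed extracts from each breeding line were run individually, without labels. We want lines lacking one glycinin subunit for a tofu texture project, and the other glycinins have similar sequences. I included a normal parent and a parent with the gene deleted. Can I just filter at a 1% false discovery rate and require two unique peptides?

That filter could discard the very lines you want. With closely related proteins, a sample lacking the gene may still return several unique peptides, and a 1% false discovery rate does not prevent it. Insisting on zero peptides could leave you no negatives either. Look at your deletion parent to see how much background you have, then use the spread and strength of the signal together.

Export the peptide results without imputed values, and use one identification threshold throughout. Discard anything matching another glycinin, and map the remainder onto the mature subunit. All residues covered in at least one sample make up the scorable region. For each line, work out 100 × residues covered by exclusive peptides / scorable residues. Your software's coverage column probably includes shared sequence.

Now pick non-overlapping exclusive peptides from across that region and compare their intensities, peptide by peptide, between lines. Make a scatterplot of coverage against mean intensity. True positives should sit near the normal parent, with substantial signal almost everywhere. Lines with scattered traces, like any in the deletion parent, probably lack the subunit even if they pass your filter.

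Draw the boundaries in your own gap. Leave intermediate or conflicting lines uncalled, as intense signal over only part of the sequence might indicate a variant allele, truncation or fusion. If the points run together, give abundances instead of a presence table.

Make the same plot for an abundant glycinin that all lines should have. It should hold steady, and a matching drop suggests a loading or run problem.

This approach has limited validation, and although intensities should behave like counts, you should verify representative lines by sequencing or a specific antibody. Proteomics cannot distinguish deletion from very low expression.

If you later multiplex with tandem mass tags, drop the coverage test, because negative channels can show nearly every peptide. Compare intensities with the deletion parent in each batch and confirm independently.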